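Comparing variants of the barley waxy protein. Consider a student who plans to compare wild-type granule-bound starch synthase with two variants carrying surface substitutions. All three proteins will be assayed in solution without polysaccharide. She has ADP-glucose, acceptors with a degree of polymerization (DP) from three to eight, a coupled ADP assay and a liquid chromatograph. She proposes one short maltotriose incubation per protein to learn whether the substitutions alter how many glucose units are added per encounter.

The comparison must reach longer chains. The wild-type enzyme looks distributive through DP6, meaning that it releases the chain after each addition. It then accumulates DP7, shows nearly triple the activity at DP8, and produces a shallow tail to about DP20. A short incubation could therefore make different proteins look alike.

1. Measure each protein's initial rate on every acceptor by coupled ADP detection, using 10 mM acceptor and 1 mM ADP-glucose at pH 8.5 and 37°C.

2. Set up time courses with 1 mg/mL enzyme, 5 mM acceptor and 7.5 mM ADP-glucose, taking a sample before adding donor. Follow maltotriose past DP7, for up to 24 hours. Sample a companion DP8 reaction within minutes, since the wild type essentially finishes within an hour. Look for a long tail while DP8 still exceeds DP9.

3. Stop samples at 95°C for two minutes, label with 2-aminobenzamide and separate them. Exclude late samples in which chains shorter than the acceptor are increasing.

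4. Integrate dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c is concentration and k is that protein's relative rate at length n. Compare predicted and observed profiles at equal glucose incorporation, trying a range of rates above DP8. A mismatch rejects the model but does not establish that chains stay bound.

5. Sample DP8 reactions at several low fractional conversions, x. Subtract starting impurities, then divide the amount of DP10 and longer by the amount of DP9 and longer. A distributive enzyme gives roughly rx/2 when its products react r times faster than the acceptor, so fast single additions can inflate any one sample.

6. Extrapolate this fraction to x = 0 for each protein. Treat an intercept near zero as distributive action on DP8, and a clearly positive one as support for processivity. Compare the variants' mechanisms using these intercepts.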